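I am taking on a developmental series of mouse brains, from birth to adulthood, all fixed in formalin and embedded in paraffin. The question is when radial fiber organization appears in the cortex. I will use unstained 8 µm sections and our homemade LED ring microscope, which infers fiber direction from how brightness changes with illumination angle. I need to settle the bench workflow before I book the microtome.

I will be reading an absent signal as immature cortex, so I must be sure preparation has not removed it. That is a real problem in human brain: some 5 µm sections, if not more generally, give gray matter directions in wax and lose them after xylene. White matter still reads well. A clear corpus callosum would therefore be poor reassurance for me.

My species, thickness and instrument all differ, so I need my own test. I will scan an adult spare in paraffin, dewax it, and scan it again. Each scan gets its own exposure, much shorter for the bright waxed state. In the cortex I will look for paired peaks that point the same way from pixel to pixel and are unrelated to scratches.

Could I borrow our H&E slides for missing ages? Staining gives back some directions in human gray matter, so they might be usable, but an incomplete recovery could pass for an age effect. I will cut fresh sections at every age, scan them all in wax, and leave staining until last.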